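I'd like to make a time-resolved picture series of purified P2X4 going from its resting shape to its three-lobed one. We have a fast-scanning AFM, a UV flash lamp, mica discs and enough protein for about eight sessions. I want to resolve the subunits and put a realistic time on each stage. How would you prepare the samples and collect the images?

Your two aims pull in different directions when you mount the sample. Resolution favours a molecule that is clamped in place, whereas realistic timing requires one whose parts are free. A strong grip can slow the event being watched, especially if the gripping material also attracts the molecule that triggers it.

The tempting mount here is poly-D-lysine. It keeps P2X4 still, but shape changes then take minutes and 1 mM ATP, probably because it restricts the subunits or sequesters the nucleotide. You would get handsome pictures with times that were far too long.

Use a weak attachment, on which the response takes seconds, and obtain your resolution by averaging. Cleave the mica and leave it uncoated. Cover it with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, leaving out calcium so that you can see the wider separation. Adsorb the protein for about 30 minutes and rinse gently, aiming for ten or more well-spaced particles per field.

Add 200 µM caged ATP away from light, and calibrate how much your lamp releases. Start scanning at two frames per second, collect a baseline, and flash without stopping. Many receptors will roam, which you should allow. Pick them out in every frame, rotate them into register, and average about ten from the same moment to make each picture in your series.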